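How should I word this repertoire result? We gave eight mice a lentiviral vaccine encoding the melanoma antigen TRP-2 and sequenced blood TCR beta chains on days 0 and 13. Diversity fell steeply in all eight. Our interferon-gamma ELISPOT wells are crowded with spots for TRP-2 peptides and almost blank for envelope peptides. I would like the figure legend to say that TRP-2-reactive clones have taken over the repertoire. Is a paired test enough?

Sequence an empty-vector group before naming TRP-2 as the cause. Vector alone can cut blood diversity roughly tenfold, about as much as a vaccine, so a paired test cannot identify what drove your drop. Neither can your blank wells. They measure one cytokine against envelope peptides, whereas sequencing also picks up any expansions against other particle proteins or producer-cell residues.

Match production, dose, route and bleed days, and downsample all libraries equally. From clonotype frequencies p, compute D = exp(−Σ p ln p), then compare each mouse's log10(D_day13/D_day0) between groups. Only the excess decline supports a TRP-2 effect.

Equal declines would not mean the vaccine failed. Compare the summed frequency of clones above 1%, and look for V/J preferences recurring only in vaccinated mice, since these may separate the groups better. Evidence for this is limited, so judge differences against your own mouse-to-mouse scatter and confirm candidates in multimer-sorted cells.

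For now, write that diversity fell after immunization and that antigen and vector contributions were not separated. Present the ELISPOT independently as evidence of a TRP-2 response.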